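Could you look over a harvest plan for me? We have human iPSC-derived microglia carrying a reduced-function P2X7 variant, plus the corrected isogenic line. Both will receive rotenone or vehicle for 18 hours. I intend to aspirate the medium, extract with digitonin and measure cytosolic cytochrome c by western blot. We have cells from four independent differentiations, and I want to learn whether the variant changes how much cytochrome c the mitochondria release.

Make loss from the mitochondrial fraction your main readout, and keep the medium. Amyloid-treated microglia appear to send released cytochrome c out in microvesicles, with P2X7 governing how much is loaded. If yours do likewise, the corrected line could release more yet retain less in its cytosol. That is an extrapolation from thin evidence, so this plan also tests it.

1. Whatever any LDH assay shows, spin each medium at 800 × g for 10 minutes at 4°C and return the pelleted cells to their harvest.
2. Collect vesicles from the supernatant at 10,000 × g for about 30 minutes.
3. Count and fractionate the cells, optimizing digitonin for each line.
4. Blot matched cell equivalents of mitochondria, cytosol and vesicles. Normalize mitochondrial cytochrome c to a mitochondrial marker that rotenone leaves unchanged.
5. Calculate 100 × (1 − rotenone/vehicle) from those normalized values within each line. Report the difference in percentage points, with a confidence interval across differentiations.

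Should the lost protein fail to appear in cytosol and vesicles, test the remaining medium and report net depletion.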